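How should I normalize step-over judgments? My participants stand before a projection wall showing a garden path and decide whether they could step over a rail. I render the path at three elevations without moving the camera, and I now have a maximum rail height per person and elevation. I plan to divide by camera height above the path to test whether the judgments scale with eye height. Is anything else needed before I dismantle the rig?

Keep the rig up and ask everyone where their eye level appears to be. Your denominator assumes it is at the vanishing point, but it can be far off in either direction and can climb with the ground. Your ratio could then rise even if people scale perfectly.

Redisplay each scene with one fixed rail, keeping posture and viewing position unchanged. Have participants set a thin horizontal line to eye level eight times per scene, four from above and four from below. Shuffle the scenes and add a blank screen to check for general bias.

Let h be the screen distance from the ground beneath the rail in that scene to the mean setting. Subjective eye height is H = hD/d, where D is simulated rail distance and d is wall distance. Divide each threshold by its own H.

Report this beside your planned ratio, with confidence intervals on within-person changes. Support for subjective scaling is limited, so check whether either ratio actually stays constant.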